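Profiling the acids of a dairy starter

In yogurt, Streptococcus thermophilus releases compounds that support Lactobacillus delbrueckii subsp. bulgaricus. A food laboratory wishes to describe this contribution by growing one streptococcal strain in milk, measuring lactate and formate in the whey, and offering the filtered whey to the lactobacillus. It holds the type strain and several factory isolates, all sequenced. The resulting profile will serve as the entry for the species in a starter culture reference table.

An acid profile arises from the enzymes that work in the cells actually cultured. One mutation can remove a product while leaving growth healthy, and type strains, which exist to anchor names, are not exempt. In Gardnerella vaginalis, the type strain ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and produces no detectable formate. UPII 315-A and related species do secrete it, so relying on the type strain hides a nutrient that a neighboring anaerobe can use.

The dairy laboratory should therefore establish function before choosing its representative. It first lists the necessary enzymes, here lactate dehydrogenase, pyruvate formate-lyase and its activating enzyme. It then aligns each candidate's genes with others from the species, looking for early stops, frameshifts and truncations, since a database match alone does not prove a gene intact. Finally, it measures both acids in triplicate anaerobic cultures and subtracts uninoculated milk.

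A correctly identified strain with intact genes and demonstrated secretion qualifies. The type strain is preferred only among equally qualified candidates, and a species-wide yield requires several strains.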